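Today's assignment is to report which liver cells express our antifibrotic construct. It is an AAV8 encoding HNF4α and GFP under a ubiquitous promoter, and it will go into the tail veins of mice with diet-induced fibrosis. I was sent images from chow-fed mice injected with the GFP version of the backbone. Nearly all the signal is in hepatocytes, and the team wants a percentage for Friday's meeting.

What would that percentage describe? It would come from a liver without scarring and a vector without HNF4α. Fibrosis changes the sinusoidal lining that particles must pass, while a transcription factor could change how strongly or how long a cell expresses them. A shared backbone controls for neither.

On Friday I'll therefore request fibrotic mice dosed with the HNF4α construct exactly as we intend to treat, plus reporter-only mice on each diet. Harvests will fall around day 3, day 7 and the end of treatment.

My panel needs GFP, the cargo, and markers for hepatocytes, endothelium, stellate cells and macrophages. I'll score scars and parenchyma separately, both per area and as shares, since successful treatment would shrink the scars. If HNF4α might shift cell identity, an independent lineage label goes in too. Before calling any population negative, I'll look for vector genomes and vector-derived RNA.

I don't know whether this cargo changes the pattern in liver. Hepatocytes may still dominate, but the number I report must come from treated, fibrotic animals.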